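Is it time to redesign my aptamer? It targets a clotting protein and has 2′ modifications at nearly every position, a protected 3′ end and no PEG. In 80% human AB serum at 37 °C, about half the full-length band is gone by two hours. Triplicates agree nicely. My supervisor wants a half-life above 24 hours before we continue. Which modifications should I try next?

You may not need any. Your triplicates share one serum, and an aggressive serum can shorten half-life by over an order of magnitude. Even the oligonucleotide in the approved drug pegaptanib can be halved within minutes.

Order that oligonucleotide, capped and unPEGylated like yours. Run both in your current serum and at least two unrelated ones, taking points at 0, 5, 15 and 30 minutes and onward to 24 hours. Redesign if yours reproducibly decays faster. If it holds its own in the most aggressive serum and lasts adequately in milder ones, keep going.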